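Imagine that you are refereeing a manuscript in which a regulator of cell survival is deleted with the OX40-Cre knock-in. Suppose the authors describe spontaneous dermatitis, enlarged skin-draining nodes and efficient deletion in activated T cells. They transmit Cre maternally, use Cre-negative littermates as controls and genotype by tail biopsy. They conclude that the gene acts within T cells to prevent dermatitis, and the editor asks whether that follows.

Question 1. Do the controls establish that the disease begins in T cells?

They do not. This driver recombines a Rosa26 reporter in the epidermis and hair follicles of healthy adults, and maternal transmission does not prevent it. If the authors' allele behaves similarly, their mutants differ from littermates in keratinocytes too. Enlarged nodes do not settle the issue. With floxed IKK2, lesions are driven by deletion outside T cells, yet even wild-type T cells become activated and accumulate in the skin-draining nodes of mutant hosts.

Question 2. Which measurement should you request first?

Ask for quantitative PCR of deleted and intact alleles in sorted keratinocytes, T cells and B cells. These should come from Cre-positive mice that are still healthy and from Cre-negative littermates. Tail DNA is no substitute, since it includes epidermal DNA and may give a deleted band without germline deletion. OX40 staining is no substitute either, because recombined skin can be negative.

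Question 3. How should the answer shape your recommendation?

If B cells or Cre-negative littermates show deletion, ask the authors to investigate a germline event and review their breeding. If non-T cells in the skin and nodes remain unrecombined, the intact mice are suitable and chimeras are unnecessary.

If deletion is confined to keratinocytes and T cells, ask them first to try mutant marrow in irradiated Cre-negative hosts, including control marrow and wild-type marrow into mutants. Disease that follows the host argues against their interpretation. Disease that follows the donor implicates marrow-derived cells without singling out T cells. To test whether T cells are required, they can cross onto a Rag-deficient background and watch long enough to catch later onset. Persistent dermatitis would exclude that requirement, though it would not identify the responsible cell.

Recommend revision, with the T cell claim conditional on the sorted-cell measurements and any follow-up they call for.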